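Dear student,

How much of a measurement belongs to the thing on the axis label?

Microbiologists estimate the protein that bacteria inject into cells by digesting away whatever is outside and measuring the remainder. Yet protein from engulfed bacteria survives too, which may explain why a cell line that swallows more bacteria seems to receive more injections.

Immunologists use quantitative PCR to ask which thymus cells express an introduced gene. The ordinary assay cannot tell the message from RNA made off the opposite strand, which is possibly why unexpected cell types score positive. Both methods accept more than their labels admit.

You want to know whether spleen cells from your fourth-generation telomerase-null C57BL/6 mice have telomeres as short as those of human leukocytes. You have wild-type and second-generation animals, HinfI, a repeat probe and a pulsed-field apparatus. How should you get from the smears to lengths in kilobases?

Migration is similarly undiscriminating, since every base in a fragment counts. The repeats correspond to the injected protein or the true message, and the adjoining subtelomere is the uninvited contribution. In this strain HinfI leaves about 10 kb of it, whereas human fragments carry only a few. Your mice could appear to match people while having far shorter tracts.

Happily, your contaminant adds length without binding the probe, which gives you a way to remove it. Measure the digested DNA by fluorometry and run equal amounts from all three mouse groups together. For each lane, find the mean fragment length M and total signal I, then fit M = S + kI. The intercept S estimates the length with no repeats. Make M − S your reported result, alongside the raw mean, and compare it with human values corrected by their own offset.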